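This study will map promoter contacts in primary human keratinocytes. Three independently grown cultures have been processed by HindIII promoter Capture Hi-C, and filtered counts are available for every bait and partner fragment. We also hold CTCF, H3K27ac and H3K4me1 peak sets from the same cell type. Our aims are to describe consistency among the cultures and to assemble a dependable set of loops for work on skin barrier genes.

We will match calls across cultures within a distance tolerance, because sparse sampling moves peaks between fragments and exact intersection understates reproducibility.

After excluding trans and bait-to-bait contacts, we will run ChiCMaxima and CHiCAGO on each culture. For ChiCMaxima we will try windows of 20 and 50 covered fragments, as this is its most influential setting.

For every call, we will find the distance to the nearest same-bait call in each other culture. These distributions will set the tolerance, provisionally 20 kb. Exact and tolerant agreement will be reported relative to each culture's call count. Final ChiCMaxima loops will require support in all three cultures, while CHiCAGO's final list will come from a joint run.

Exact agreement is caller-dependent, from under 10% for ChiCMaxima to roughly half for GOTHiC. Because labs' findings conflict, we will compare our two callers under identical rules. Higher agreement need not mean better loops, so we will also divide the fraction of called other ends overlapping each mark by that fraction among all mappable non-bait fragments, as indirect support.

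Matched regions will be too broad to identify individual enhancers.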